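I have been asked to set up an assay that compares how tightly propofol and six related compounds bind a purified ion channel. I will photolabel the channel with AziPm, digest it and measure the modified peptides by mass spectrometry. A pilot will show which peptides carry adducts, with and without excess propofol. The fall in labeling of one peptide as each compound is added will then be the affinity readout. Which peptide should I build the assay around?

My first thought is whether it is safe to drop peptides that propofol fails to protect. That can be costly when the job is to discover sites. In detergent-solubilized HCN1, AziPm labels the S6 helix with no clear reduction by excess propofol, although independent evidence puts a probable propofol site beside the adduct. If I were choosing pockets to mutate, I would keep such an adduct as a candidate.

Here, though, loss of labeling is the measurement itself. A peptide whose labeling stays constant as propofol rises gives me no displacement curve, even if it sits next to a real pocket. The usual requirement for protection is exactly right, so my plan is as follows.

1. I will list the adducts that reproduce and note which peptides ionize well enough to quantify.
2. I will titrate AziPm at 3, 10, 30 and 100 μM. For each peptide, I will follow the labeled fraction, which is the modified signal divided by the sum of modified and unmodified signals. I will compare the shapes of these curves instead of their absolute heights.
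3. I will run replicates of 10 μM probe with 1 mM propofol or matched vehicle, and exclude every peptide whose labeling does not fall beyond replicate scatter.
4. Among those left, I will favor one that labels at low probe concentration, plateaus and gives a steady signal.
5. I will fix the probe at a concentration below that plateau and titrate each compound, holding vehicle and irradiation constant. I will avoid forcing a response with ever more competitor, which could lower labeling nonspecifically.
6. I will compare the concentrations that halve the displaceable labeling, reporting them as apparent potencies at that site under these conditions.

Unprotected peptides need no follow-up for this job. I will build the assay on the best protected one.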